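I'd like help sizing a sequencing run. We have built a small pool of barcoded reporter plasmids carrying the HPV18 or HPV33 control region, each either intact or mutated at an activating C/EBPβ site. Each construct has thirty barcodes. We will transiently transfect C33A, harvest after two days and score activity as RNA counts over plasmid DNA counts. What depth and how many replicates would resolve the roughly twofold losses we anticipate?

Your host matters more than your depth. In C33A, I would anticipate mutant/wild-type ratios close to 1. Counting barcodes measures the same transcription that luciferase does, and these sites add little to it in that line. Its deficiency in the SWI/SNF ATPases BRM and BRG1 may be responsible, though that awaits a rescue experiment. In HeLa, losses of around fourfold are plausible.

First, profile the candidate hosts for BRM and BRG1, and immunoblot for the balance of LAP to LIP, the activating and inhibitory forms of C/EBPβ. Favor cells with the coactivators and relatively abundant LAP.

Second, before paying for a full run, send a small pilot of the pool through both HeLa and C33A. Add primary keratinocytes if you can, as some regulation appears only there. Commit to a host only after mutants separate from their parents in it.

Third, spike in a validated activating-site mutant and its parent as your benchmark. An arm with overexpressed LAP cannot do this job, because the promoter rises even in C33A, conceivably through other targets. Neither can relief of repression at another site.

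Fourth, transfect several pool doses against a fixed amount of a normalizing plasmid. Integrate each construct's normalized RNA output across doses, correcting for its share of the DNA pool, and divide by the matching wild-type area in that host.

Fifth, take s, the standard deviation of log2 mutant/wild-type ratios across pilot transfections, and d, the log2 loss you care about. Each host needs roughly 8(s/d)² + 2 independent transfections for 80% power at two-sided 5%. Barcodes don't count toward that number. Sequence until counting noise is small beside s. Call a mutant unchanged only if its 90% confidence interval sits within a prespecified equivalence margin.

Finally, test unchanged mutants for binding in vitro. One that no longer binds and loses activity in responsive cells marks a site whose use depends on the host.

The evidence is narrow and inconsistent across laboratories, so replace my estimates with your pilot values.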